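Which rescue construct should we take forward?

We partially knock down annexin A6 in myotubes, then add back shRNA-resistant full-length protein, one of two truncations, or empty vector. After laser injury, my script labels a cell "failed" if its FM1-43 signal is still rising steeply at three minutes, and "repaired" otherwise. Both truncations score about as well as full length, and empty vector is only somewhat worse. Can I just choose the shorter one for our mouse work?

You can't rank them yet, because "otherwise" credits slow rises and high plateaus as successes. After incomplete knockdown, around half the curves can be ambiguous, and some of those cells may be dying. That would flatter both empty vector and a weak construct.

Relabel those curves undetermined, then repeat on coverslips with a grid. Deliver the shRNA roughly eight hours into differentiation, as earlier annexin loss can prevent fusion. Photograph and number your targets, wound them, and return to the same coordinates after sixty minutes. For each construct, calculate the number missing divided by the number wounded. An empty position counts as a loss regardless of the script's verdict.

Collect around 100 cells per construct across five independent runs. Favor a truncation that brings loss down from the empty-vector level toward the full-length level.

Not every lab sees the same pattern, so verify that uninjured neighbors stay put with each construct and that attached cells pass a viability stain. Keep the movies too, because equal survival can conceal slower repair.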